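FTMap is meant to find drug-binding pockets by counting clusters of simulated probes on a protein. I've been reading that its cutoff, borrowed from soluble proteins, rejects many real regulatory pockets in G protein-coupled receptors, probably partly because other sites compete for the probes. Ranking pockets within each structure works better.

What I take from this is that a real case can miss an absolute mark while still standing near the head of its own list.

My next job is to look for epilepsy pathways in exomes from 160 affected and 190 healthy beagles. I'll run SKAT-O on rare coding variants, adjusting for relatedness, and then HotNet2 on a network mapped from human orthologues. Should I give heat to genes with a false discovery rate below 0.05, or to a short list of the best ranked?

The first option is another absolute mark. With 350 dogs, a causal gene with few carriers is my low-scoring pocket, well placed but short of the line. HotNet2 essentially picks connected genes out of those I heat, so I'd probably lose it and credit the disease to a few strong genes. With under 20, the program may not even run.

I'll go by rank, though the pockets can't tell me how far down. That comes from simulated human exomes, where heating 50 or 100 genes can make most of the output false. I'll keep network genes with q < 0.5, or the top 20 if fewer pass, significant or not. They get −log p, and the rest get zero.

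In beagles this is only a reasonable bet. I'll first plant a connected set of causal genes in simulations using our genotypes, where the q < 0.5 or top-20 list should recover more of them than the strict cutoff.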